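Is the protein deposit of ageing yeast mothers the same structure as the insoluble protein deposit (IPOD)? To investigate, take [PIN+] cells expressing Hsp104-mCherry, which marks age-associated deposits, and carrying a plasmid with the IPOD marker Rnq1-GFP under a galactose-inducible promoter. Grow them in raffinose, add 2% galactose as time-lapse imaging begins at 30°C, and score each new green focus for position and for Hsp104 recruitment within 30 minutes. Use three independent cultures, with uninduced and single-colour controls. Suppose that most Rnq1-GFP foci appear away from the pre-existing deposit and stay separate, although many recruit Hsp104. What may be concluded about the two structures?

The age-associated deposit and the Rnq1-marked IPOD behave as distinct structures, although both can attract Hsp104.

If they were the same compartment, newly made Rnq1-GFP should collect at the deposit already present, turning the red focus green as well. Instead, most green foci arise elsewhere and remain separate. The time-lapse design matters here, because it identifies the old deposit before the new foci appear. In a single late image, Rnq1 foci that had recruited Hsp104 could be mistaken for age-associated deposits containing Rnq1. That recruitment is expected of a disaggregase that acts on many kinds of aggregate, including prions, and does not imply a shared identity.

Could strong expression from the galactose promoter send Rnq1-GFP to the wrong place? Excess protein can certainly make foci larger and more numerous. To give a false separation, though, it would have to make Rnq1-GFP bypass its usual destination. Imaging begins at induction, so the cells are followed as the protein rises from low levels, and in [PIN+] cells it readily adds to existing Rnq1 aggregates. If the old deposit were their storage site, it should be among the first places to turn green, with any overflow appearing later. Over-expression is therefore a poor explanation for foci that mostly start elsewhere and stay there.

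Ageing mothers can thus hold two separate deposits side by side, and Hsp104 labelling alone cannot tell them apart.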